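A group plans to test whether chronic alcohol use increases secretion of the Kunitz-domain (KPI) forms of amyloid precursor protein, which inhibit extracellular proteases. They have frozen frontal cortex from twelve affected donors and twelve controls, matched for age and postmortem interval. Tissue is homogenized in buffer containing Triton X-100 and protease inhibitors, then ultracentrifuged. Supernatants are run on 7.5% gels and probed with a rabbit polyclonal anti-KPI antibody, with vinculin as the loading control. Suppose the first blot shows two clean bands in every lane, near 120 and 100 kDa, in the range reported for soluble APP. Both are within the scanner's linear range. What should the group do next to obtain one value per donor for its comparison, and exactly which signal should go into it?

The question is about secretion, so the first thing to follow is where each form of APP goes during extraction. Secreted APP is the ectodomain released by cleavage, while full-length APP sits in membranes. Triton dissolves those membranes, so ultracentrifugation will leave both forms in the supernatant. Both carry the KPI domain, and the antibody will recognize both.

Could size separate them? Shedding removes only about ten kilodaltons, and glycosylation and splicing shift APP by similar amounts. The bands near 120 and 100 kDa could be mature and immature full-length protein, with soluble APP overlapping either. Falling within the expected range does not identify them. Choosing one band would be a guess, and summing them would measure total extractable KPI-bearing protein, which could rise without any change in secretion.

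What would identify a shed molecule directly? Secretase cleavage exposes a new C-terminus, so an antibody specific to the end of sAPPα or sAPPβ should ignore the precursor even in Triton. Anti-KPI can then show which of those shed bands carries the domain. This matters because a KPI-reactive band need not be shed APP at all. Immature APP and the related Kunitz protein APLP2 are both possibilities.

The sizes given cannot predict the outcome. What the limited experimental evidence from cortex shows is that the upper KPI band lines up with the cleavage-specific signals, while the band near 100 kDa generally does not. Including it could hide or imitate a group difference.

I would run the present extracts with cleavage-specific antibodies and take the upper sAPPα band, divided by vinculin, as each donor's primary value, treating upper-band sAPPβ as a companion measure. Leave out the 100 kDa KPI band, and describe upper-band anti-KPI signal only as pooled APP-KPI. Confirm the overlap with anti-KPI on a two-color blot, and read vinculin separately because it runs nearby. I am fairly confident that this measures the shed KPI forms present at death, although it cannot give a secretion rate.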